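Dear Ines,

Detecting the seeds of Parkinson's protein aggregates is the job of certain engineered cells, which form fluorescent deposits when seeded. They can miss seeds that are really present in brain extracts, possibly because slow aggregates are diluted by cell division. The cells need validating against independently confirmed tissue.

Crop and weed surveys have a comparable weakness. Sequencing the small fragments that plants make from viral RNA can overlook widespread infection, possibly because some hosts produce few fragments. Direct tests of individual plants give the count. Either method reports its target only when something else also succeeds.

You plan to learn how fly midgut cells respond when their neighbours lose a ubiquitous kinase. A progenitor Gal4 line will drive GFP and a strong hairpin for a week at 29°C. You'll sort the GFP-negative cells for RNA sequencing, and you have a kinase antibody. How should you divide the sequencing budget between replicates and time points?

Everything you would buy rests on equating undetected with unaffected, and that fails when detection asks more than the effect does. Your fluorescence gate, like the deposits and fragments, needs ample product. Cells below it might still contain enough hairpin, so you could publish their own response to kinase loss as communication from progenitors. Replicates would only reproduce the error.

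I can't say that your driver does this. My reason for asking is c587-Gal4 in the ovary, which depletes cap cells outside its visible GFP pattern, even with 18°C rearing, probably through weak activity. Before booking sequencing, stain guts at every proposed time point, on your exact temperature schedule. Identify each GFP-negative cell type with independent markers and compare its kinase level with that type in controls. Then spend your replicates on populations and times that retain the protein. If none does, change drivers and map again.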